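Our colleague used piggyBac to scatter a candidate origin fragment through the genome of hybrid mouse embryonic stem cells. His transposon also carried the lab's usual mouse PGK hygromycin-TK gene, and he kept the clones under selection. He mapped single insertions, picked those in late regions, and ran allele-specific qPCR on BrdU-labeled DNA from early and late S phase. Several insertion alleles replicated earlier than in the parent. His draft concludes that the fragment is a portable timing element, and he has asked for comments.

The conclusion is premature, because every copy of the fragment arrived with mouse PGK. That promoter can advance a late domain while driving nothing more than a short marker. Using several sites does not separate the two explanations, and qPCR registers a marker's effect just as sequencing would.

The main repair is to rebuild the transposon with human PGK, checking its identity by sequence. It supports hygromycin selection and leaves timing alone at nearly all sites, provided its transcript stays short. He should include a polyA signal and set aside insertions pointing into long genes.

He should then target the new cassette, with and without the fragment, to the same late site. For each replicate, the advance is the insertion allele's log2(early/late) minus its homolog's, less that difference in parental cells. The marker alone should stay within replicate variation. This needs checking, since little is known about how the promoters compare across loci.

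Finally, he should sequence nascent RNA by allele in both lines. If the control shifts or the fragment boosts transcription, he should remove the marker and remeasure.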